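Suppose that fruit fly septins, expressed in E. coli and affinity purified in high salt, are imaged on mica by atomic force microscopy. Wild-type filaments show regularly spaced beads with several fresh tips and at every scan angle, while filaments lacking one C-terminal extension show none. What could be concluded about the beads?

A damaged tip is the usual worry, but agreement across tips and angles answers it. What remains is that the beads have been recognised by profile alone, and different objects can share a profile. Electron microscopists similarly overcount the fused twin shells of plant geminiviruses when they include separate shells lying in pairs.

Septins bind membranes, so the impostor here could be host lipid, spaced by its binding sites and wrongly recorded as a folded domain.

Yeast septins seem to retain such clusters through detergent, salt and two affinity columns, and fly septins may too. We can conclude only that the beads depend on the extension, whether they consist of it or ride on it. To decide, analyse chloroform and methanol extracts of both constructs and a buffer blank by mass spectrometry, seeking phosphatidylethanolamine, phosphatidylglycerol and cardiolipin. A sensitive negative result, with beads of constant, domain-sized volume, would favour protein.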